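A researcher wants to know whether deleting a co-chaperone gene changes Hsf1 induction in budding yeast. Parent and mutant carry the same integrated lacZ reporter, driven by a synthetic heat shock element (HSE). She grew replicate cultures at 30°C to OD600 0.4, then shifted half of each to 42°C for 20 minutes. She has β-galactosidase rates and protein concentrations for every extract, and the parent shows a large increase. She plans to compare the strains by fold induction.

The right calculation follows from how the signal is made.

1. A stress activates Hsf1, Hsf1 drives a promoter, and the resulting protein is assayed. The reading therefore depends on the pairing of stress and reporter.

2. Enzyme rate also scales with the amount of extract. Remove that factor by calculating S = activity / milligrams of protein assayed.

3. Write the untreated signal as B and the treated signal as B × (1 + k × a). In this simple model, a is the added Hsf1 activation and k is how well this reporter registers it under this stress.

4. Dividing treated by untreated cancels B and gives fold induction, F = 1 + k × a. A value near 1 can thus mean either little activation or an insensitive reporter.

5. A large k for heat does not guarantee a large k elsewhere. HSE-lacZ can be sensitive to peroxide and poor for glucose starvation, with Hsp26-GFP and Btn2-GFP showing the converse. Demanding a signal from both types could then reject both stresses. Work across stresses calls for building both, piloting each pairing in wild type and accepting either response as a candidate.

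6. Here the only treatment is heat, the cells are exponential, and the parent induces strongly. The one relevant k is already known to be large, so her single reporter is enough and she can proceed as planned.

7. Calculate F for each split culture. Compare log F between strains across the independent replicates, and report the mutant-to-parent ratio with its confidence interval. A ratio below 1 means weaker reporter induction.

8. Show the unheated values too, since a raised baseline can lower F even when the heated signals match.

Experience with these reporters is not uniform across laboratories, so she should verify that the increase appears in each parental replicate and word her conclusion as applying to heat.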